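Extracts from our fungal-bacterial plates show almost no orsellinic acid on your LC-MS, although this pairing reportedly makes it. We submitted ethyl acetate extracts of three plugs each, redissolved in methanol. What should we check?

Check first whether the plugs were acidified. Orsellinic acid is mostly ionised at neutral pH and extracts poorly into ethyl acetate. Chop them, bring them to pH 2 to 3 with dilute HCl, extract twice and dry without much heat.

Next, confirm that the run included negative mode, and look for m/z 167.03 and its fragment at 123.05. Dilute the methanol with water before injection to sharpen the peak.

Production may also be low or local, so pool about ten plugs from the contact zone at several time points. Look for lecanoric acid too, at m/z 317.07.

To tell these apart, run a standard alone and spiked into blank agar before extraction. A weak standard implicates detection, and a lost spike implicates extraction. If both look good, reproduce the published strains and culture conditions. Dense mycelium may respond poorly, so if yours is thick, try agar without added carbon or nitrogen, feeding each organism from its own plug of medium, alongside a fungus-only control.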